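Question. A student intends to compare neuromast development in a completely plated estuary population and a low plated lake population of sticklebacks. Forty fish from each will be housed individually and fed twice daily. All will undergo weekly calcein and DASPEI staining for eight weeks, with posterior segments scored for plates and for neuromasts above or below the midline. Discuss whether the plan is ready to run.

Model answer. The plan treats an unlabelled position as an empty one, in individuals with a lengthening history of labelling. If that history impairs detection, whatever develops last is most likely to be overlooked. Treating both groups alike gives no protection when only one has much to overlook.

Here the late structures are the neuromasts off the midline, expected mainly in the estuary fish. Repeated DASPEI is reported to make neuromast staining unreliable in this species. Missing them would make estuary fish resemble lake fish, which generally keep their posterior neuromasts on the midline, and the difference would be understated. The report is unquantified, the cause unknown and the evidence from other labs mixed, but the plan has no way to recognise the fault, so it needs revision.

In each population, eight fish should supply plate histories through weekly calcein alone (0.2%, 10 minutes). The other 32 should be sampled four per week, receiving calcein and then, after one or two days, DASPEI (0.025%, 15 minutes) before imaging and retirement. The neuromast sequence is then inferred across fish. Serial DASPEI should be adopted only after checking, over the entire eight weeks, that it gives the same counts as first staining in stage-matched siblings.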